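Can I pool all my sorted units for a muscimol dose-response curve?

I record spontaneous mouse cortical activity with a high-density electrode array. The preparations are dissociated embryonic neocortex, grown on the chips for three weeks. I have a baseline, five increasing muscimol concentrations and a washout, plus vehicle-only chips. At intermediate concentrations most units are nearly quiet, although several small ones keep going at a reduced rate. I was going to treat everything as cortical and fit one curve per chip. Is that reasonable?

Yes, treat them all as cortical and fit your curves.

The origin of small, persistent units becomes an issue in intact cortex, where a dense probe also picks up axons from the thalamus. Cortical muscimol can lower their firing by something like 80%, so a large drop does not prove that a unit is local. In that setting you would seek a slow second peak across many channels, together with leftover firing beside nearly silent cells, and confirm by inactivating the thalamus. Not every lab sees the same effect, so test it yourself if you move to animals.

Your chips hold dissociated neocortex, with no thalamus to supply such axons. The ordinary analysis applies:

1. Sort the conditions together so that units keep their identities. Remove noise and unstable units, but keep those that simply stop firing in the drug.

2. Remove duplicates. An array can detect one cultured neuron at several places, which shows up as nearly identical spike trains at a fixed short delay.

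3. Count spikes in equal windows once each concentration has taken effect. Make the windows long enough to cover many baseline network bursts.

4. For each chip, divide the summed rate at each concentration by the summed baseline rate, using the same units throughout.

5. Inspect the vehicle chips for effects of time and handling, and check for recovery after washout.

6. Fit R(c) = b + (1 − b) / (1 + (c/IC50)^h), where R is the normalized rate, c is concentration, b is the floor and h is the slope coefficient. With only five concentrations, fix b at zero if the top dose abolishes firing.

7. Summarize log IC50 across independent culture preparations, since units sharing a chip are not independent replicates.

Keep the small survivors if they pass quality control. They are part of your culture's response, and dropping them would make muscimol look more potent than it is.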